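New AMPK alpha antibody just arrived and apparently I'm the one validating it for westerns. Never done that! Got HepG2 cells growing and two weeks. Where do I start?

Start by ordering siRNA, because the best evidence is a band at about 62 kDa that disappears when you deplete AMPK alpha. First check whether the antibody recognizes alpha1 (PRKAA1), alpha2 (PRKAA2) or both. For a pan-alpha antibody, knock down both together, ideally with two independent sets of oligos and a non-targeting control.

Use week one to get the blot working. Lyse cells on ice in RIPA with protease and phosphatase inhibitors, and run 5, 10, 20 and 40 µg on a 10% gel to find the linear range. After transfer, image a total protein stain, block for an hour in 5% milk in TBST, and incubate overnight at 4°C at the datasheet dilution, typically 1:1,000 in 5% BSA. Follow with an hour in secondary, washing three times before and after. Keep the membrane whole so you can see any extra bands.

Transfect as soon as the oligos arrive, leaving time for a repeat in week two. HepG2 cells clump, so dissociate them well and reverse transfect about 300,000 per well of a six-well plate, using 10 to 20 nM siRNA and 5 µL RNAiMAX complexed in Opti-MEM. Harvest at 72 hours. A reproducible drop of 70% or more is convincing. If the band persists, check the knockdown by qPCR or with an established antibody before blaming the new one. Matched wild-type and knockout lysates are a faster alternative if you can borrow them, though a single knockout may leave signal from the other isoform.

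If the antibody is against phospho-Thr172, block in BSA too, and show that the signal rises after 1 µM oligomycin for 30 minutes and disappears with lambda phosphatase. Lyse quickly, since slow harvesting itself activates AMPK.

Save the uncropped images with the lot number and conditions, and freeze spare control and knockdown lysate so that checking the next lot takes just one gel.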